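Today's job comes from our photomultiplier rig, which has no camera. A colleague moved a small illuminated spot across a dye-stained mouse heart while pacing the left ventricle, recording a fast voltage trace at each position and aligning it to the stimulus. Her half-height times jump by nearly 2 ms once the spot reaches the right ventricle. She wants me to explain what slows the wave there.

I should inspect the raw upstrokes and retime them all by their derivative before explaining anything. Even a single spot probably collects septal light through the thin right wall, adding a slow second phase that could produce her entire jump by raising the half-height level. I will use the shortest stable Savitzky–Golay window and confirm that each derivative peak marks the first fast rise. That should roughly halve the error, though the evidence is slim. If those traces have two phases, I will report both timings and want unipolar electrograms before believing any remaining millisecond.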